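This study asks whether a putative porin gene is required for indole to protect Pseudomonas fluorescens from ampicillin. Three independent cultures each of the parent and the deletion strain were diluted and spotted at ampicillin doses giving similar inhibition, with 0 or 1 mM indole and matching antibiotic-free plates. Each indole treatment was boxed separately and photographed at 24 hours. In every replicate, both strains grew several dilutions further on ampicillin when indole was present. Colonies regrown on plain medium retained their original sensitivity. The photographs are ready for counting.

**Rationale.** A single indole concentration can mislead when a mutant appears unprotected, because the mutation may have moved the effective dose up or down. Such a strain needs an indole series before its gene is called required. Here the deletion already benefits at 1 mM, so the existing plates can answer the question and no further concentrations will be run.

**Calculation.** We will convert countable spots to viable counts, treating empty spots as detection limits. For each culture, survival is the count with ampicillin divided by the count without it at the same indole level. Protection is log10 of survival at 1 mM minus log10 of survival at zero. We will report each replicate and the mean for each strain, noting any harm from indole alone.

**Interpretation.** If the counts confirm the visible benefit, we will conclude that the gene is not strictly required under these conditions. The regrowth check argues against stable resistance as the explanation. We will make no claim about whether the gene contributes partially.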